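Dear colleague,

A material chosen just to hold things in place still has a surface, and a multitude of weak contacts there can matter as much as one specific bond.

Marine microbiologists may meet this when they stain cells for newly made protein. Embedding the cells in agarose beforehand raises background until weakly active ones vanish, possibly because dye lingers in the gel. They do better by staining first and embedding later. The general point is that a mounting material can join in the chemistry. This brings me to your thesis work.

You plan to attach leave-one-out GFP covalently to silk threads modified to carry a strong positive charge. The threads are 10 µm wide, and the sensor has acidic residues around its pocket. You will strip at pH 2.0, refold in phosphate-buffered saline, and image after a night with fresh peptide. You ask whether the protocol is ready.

Your silk is the counterpart of their agarose, but I suspect it will suppress signal. When the acid is washed away, those residues become negative and may fasten the empty pocket to the thread. You could then dismiss silk as a useless support. Reordering the steps won't help, since your sensor stays attached throughout.

Run a pilot first. On positive fibers of Ubx protein, this sensor appears to be blocked in just that way, and recovers when stripping and refolding both include 1.0–1.25 M NaCl. Half-molar salt is too weak there, and 1.5 M leaves a bright background. For silk, cover 0.5–1.5 M in quarter-molar steps at both stages, with saline for comparison. Adopt the condition that best separates threads given peptide from threads given none.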